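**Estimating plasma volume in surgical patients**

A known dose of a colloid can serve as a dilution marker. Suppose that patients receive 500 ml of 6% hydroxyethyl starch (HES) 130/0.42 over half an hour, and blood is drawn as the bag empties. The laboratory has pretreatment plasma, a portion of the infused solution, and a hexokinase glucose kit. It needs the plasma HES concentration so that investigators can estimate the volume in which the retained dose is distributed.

Starch sampled at the end of an infusion has already been undergoing cleavage and elimination throughout delivery. Its degree of substitution (DS), the fraction of glucose units bearing hydroxyethyl groups, can therefore exceed that in the bag. Hexokinase assays count only unsubstituted units, so infusate calibration understates concentration and inflates the calculated volume.

In pigs, most of the DS rise occurs within a half-hour infusion, and total-glucose results run about 15–30% above enzymatic results from then through four hours. Human timing and magnitude may differ and should be checked with paired assays.

Subject samples and standards alike to hot alkali digestion, ethanol precipitation, acid hydrolysis and neutralization. Measure total glucose (T) with o-toluidine and unsubstituted glucose (U) with hexokinase. Use the o-toluidine HES concentration for the volume estimate, and compare DS = 1 − U/T between bag and patient.

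The proper agreement control is ice-cold pretreatment plasma, spiked from the bag and processed at once. Aligning the assays on the first post-infusion draw would erase a real difference.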